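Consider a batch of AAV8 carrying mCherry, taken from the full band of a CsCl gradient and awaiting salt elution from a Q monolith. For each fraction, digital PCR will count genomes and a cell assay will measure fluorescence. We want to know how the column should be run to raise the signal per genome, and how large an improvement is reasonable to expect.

PCR counts genomes regardless of their capsids' condition. Let a fraction f occupy capsids exposing the VP1-unique region, with potency r relative to normal particles. If activities add, average potency is (1 − f) + fr. Removing those capsids therefore multiplies potency by

G = 1/[1 − f(1 − r)].

If f is about one sixth, even r = 0 gives only 1.2.

Any gain, however, requires a separation that changes f. CsCl leaves it unchanged because both populations band together. The exposed region supplies negative charge, while deamidation differs only slightly. Yet without magnesium the populations largely coelute, so cutting the tail barely lowers f. At 10 mM MgCl₂, the exposed particles resolve as a later peak. Whether 2 mM achieves this for AAV8 is unknown.

The procedure follows: maintain 10 mM MgCl₂ through equilibration, washing and a pH 9.0 gradient to about 250 mM NaCl, retain only the main full peak, and neutralize it promptly. Estimate f as late genomes divided by main plus late genomes. Determine r across several equal genome doses, because support for r < 1 remains limited.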